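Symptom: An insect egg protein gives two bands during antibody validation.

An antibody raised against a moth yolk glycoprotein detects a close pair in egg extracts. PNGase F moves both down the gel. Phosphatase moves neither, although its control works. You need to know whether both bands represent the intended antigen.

Action: Combine the treatments before blaming cross-reactivity. Attached N-glycans may hide phosphate removal or hinder it, even with demonstrably active enzyme.

Denature extract containing protease inhibitors but no phosphatase inhibitors, add nonionic detergent, and digest with PNGase F followed by phosphatase. Run identically handled mock and single digests alongside. A pair that remains with PNGase F alone but merges with both, keeping its total intensity, probably represents phosphorylation states of one protein. Evidence for this effect is sparse, so verify that inactivated phosphatase leaves two bands.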